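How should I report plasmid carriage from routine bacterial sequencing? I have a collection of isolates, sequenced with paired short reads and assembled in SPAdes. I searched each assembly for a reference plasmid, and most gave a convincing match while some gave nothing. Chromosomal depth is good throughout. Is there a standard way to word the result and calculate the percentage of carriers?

For now, write "not detected in the assembly" and call your percentage a minimum. SPAdes can drop an entire plasmid from both contigs and graph even though the reads contain enough to rebuild it. Good depth does not protect you, and neither does finding it in your other isolates.

To say more, go back to the FASTQ files for every negative. Align the trimmed reads against that isolate's assembly and the plasmid together. Work out the fraction of plasmid bases covered and the ratio of median plasmid depth to median chromosomal depth. There are no validated universal thresholds, so calibrate both on known carriers and noncarriers.

Count an isolate as positive if coverage is almost complete and depth resembles a carrier's. Matches limited to mobile elements do not count, and very shallow coverage could be contamination or a few carrying cells. Use PCR on the sequenced DNA for such cases.

Rerunning with plasmidSPAdes may recover the sequence, although it misses plasmids at chromosome-like depth. When ample reads show nothing specific to the plasmid, write "not detected in the reads".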